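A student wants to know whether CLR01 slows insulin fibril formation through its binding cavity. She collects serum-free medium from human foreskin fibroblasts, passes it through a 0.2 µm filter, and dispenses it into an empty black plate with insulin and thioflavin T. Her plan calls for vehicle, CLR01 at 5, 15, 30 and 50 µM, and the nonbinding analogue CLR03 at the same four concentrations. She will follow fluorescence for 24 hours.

**Question 1. When would it be a mistake to pair every CLR01 dose with the same dose of CLR03?**

It is a mistake when the signal depends on healthy cells and the control injures them. Fibroblasts kept without serum for a day can lose viability above about 16.7 µM CLR03, although they tolerate 50 µM CLR01. That boundary is only thinly supported, so cell assays need their own viability titration. If CLR01 leaves a fraction r of the signal and CLR03 leaves a fraction v of the cells, the ratio becomes roughly r/v and understates inhibition. One then matches doses only where both compounds are tolerated and compares higher CLR01 doses with vehicle.

**Question 2. Does that concern apply to her plate?**

It does not. The medium was filtered into an empty plate, so neither compound ever meets a living cell. The fluorescence comes from dye bound to fibrils, and there is no viability to lose. She should keep all four pairs. Capping CLR03 would needlessly remove the specificity control at 30 and 50 µM.

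**Question 3. How should she run and interpret the experiment?**

She should proceed in the usual way.

1. She prepares replicate wells with the same insulin, dye, medium batch and solvent content.
2. She includes insulin-free blanks for each treatment and subtracts their fluorescence.
3. She confirms that fibrils form in vehicle wells within the recording period.
4. She compares lag time and final signal among CLR01, equimolar CLR03 and vehicle. Percent inhibition relative to the analogue is 100 × (1 − CLR01 signal/CLR03 signal).
5. She verifies any decrease by sedimentation or electron microscopy, because added compounds can interfere with dye fluorescence.

If CLR01 suppresses fibrils while CLR03 resembles vehicle, the result supports a role for the cavity at that concentration, including 50 µM.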